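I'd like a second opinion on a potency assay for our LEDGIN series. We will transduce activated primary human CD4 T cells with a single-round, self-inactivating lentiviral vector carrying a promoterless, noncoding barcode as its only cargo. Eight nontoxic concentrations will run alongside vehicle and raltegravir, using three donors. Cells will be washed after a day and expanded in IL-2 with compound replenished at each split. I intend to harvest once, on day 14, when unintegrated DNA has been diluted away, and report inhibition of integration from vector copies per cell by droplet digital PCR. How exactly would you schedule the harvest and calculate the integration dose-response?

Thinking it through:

What could register as a vector copy on day 14 without being integrated? Linear DNA, LTR circles and carried-over plasmid all could, and blocking integration increases the circles. However, they don't replicate, and two weeks of activated T cell expansion should dilute them heavily. Your fully inhibitory raltegravir arm measures whatever remains. A compound that slowed division would retain more, but nontoxic doses make that a small concern, and your counts at each split will show it.

Going the other way, could integrations occur and then go uncounted? LEDGINs redirect residual integration toward less active chromatin, which would mislead a fluorescent reporter assay. Droplet PCR counts silent copies just as well. Altered integration sites could also matter if the cargo affected growth, but a promoterless barcode in a self-inactivating vector gives little basis for selection over two weeks. The potent effect of LEDGINs on virion maturation doesn't enter either, since you treat only target cells in a single round. Your potency will describe the early step and may look weaker than in spreading infection.

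I don't see a reason to change the design, and I am fairly confident in the single day 14 harvest. Have compound present from transduction, wash at 24 hours, replenish as planned and collect every arm from a donor together.

Calculate copies per cell as twice the vector concentration divided by that of a two-copy autosomal reference. For each donor, percent inhibition is 100 times the vehicle value minus the treated value, divided by the vehicle value minus the raltegravir value. Fit a four-parameter logistic curve against log concentration for each donor, then report the geometric mean of the three IC50 values with their range.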